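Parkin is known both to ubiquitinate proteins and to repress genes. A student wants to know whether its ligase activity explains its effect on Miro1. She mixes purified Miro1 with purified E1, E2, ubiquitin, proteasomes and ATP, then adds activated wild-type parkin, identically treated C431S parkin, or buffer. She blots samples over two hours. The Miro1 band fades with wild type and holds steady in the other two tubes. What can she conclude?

These tubes contain no genes or ribosomes. In general, a band changes as dP/dt = synthesis − kP, where P is the target and k its removal rate constant. In cells, mutating parkin's catalytic cysteine can alter both terms, because transcriptional repression can fail along with catalysis. Here synthesis is zero, so P(t) = P(0)exp(−kt), assuming first-order loss.

The ordinary mutant comparison therefore holds. Fit k for each tube and calculate k(wild type) − k(C431S) to obtain the ligase-dependent loss. Adding a proteasome inhibitor will distinguish destruction from a shift into ubiquitinated bands.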